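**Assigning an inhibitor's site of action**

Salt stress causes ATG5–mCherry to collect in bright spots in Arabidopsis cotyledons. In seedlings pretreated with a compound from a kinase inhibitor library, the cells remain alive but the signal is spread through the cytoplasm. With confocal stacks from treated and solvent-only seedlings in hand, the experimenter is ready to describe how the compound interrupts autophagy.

A quick verdict of "failed recruitment" could put the block too early. ATG5 can appear cytosolic while persisting, or even increasing, on membranes too small to distinguish.

Before choosing a step, separate identically treated cotyledons into soluble and membrane fractions without detergent. Blot these and total lysate for early proteins, comparing pellet signals with solvent controls after normalization to a membrane marker. Assay ATG8 lipidation separately on a urea gel. Loss from membranes at constant totals supports impaired recruitment or retention. Continued association with diminished ATG8–PE points further along, at or before lipidation.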